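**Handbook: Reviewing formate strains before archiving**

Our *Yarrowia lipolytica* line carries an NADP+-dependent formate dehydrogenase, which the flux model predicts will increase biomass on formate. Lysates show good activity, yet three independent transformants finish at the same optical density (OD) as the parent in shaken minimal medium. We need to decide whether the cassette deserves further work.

Test it under antioxidant protection first. Formate inhibits respiration, and extra NADPH may raise reactive oxygen species (ROS) enough to cancel the benefit. Models and lysates miss this cost.

1. Grow three clones per strain with and without 10 mg/L butylated hydroxytoluene. Treating the parent too exposes general stress relief.
2. Vortex in a 1,000-fold acetone stock to prevent precipitation, and match solvent in controls. Reduce any dose that inhibits the parent, since toxicity distorts the comparison.
3. Passage repeatedly beside carbon-free flasks, because reserves can support about two doublings.
4. Divide the treated engineered-to-parent final OD ratio by the untreated ratio. A hidden benefit requires a result above one, judged by a log-scale confidence interval, and treated transformants that beat the treated parent.
5. Measure ROS in your own cultures, because labs report mixed effects. Persistently high ROS makes a negative result inconclusive.
6. Confirm any rescue with a six-hour preculture in 10 µM menadione, which induces the cell's own defenses. If it holds, keep the cassette and add cytosolic superoxide dismutase or glutathione reductase.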